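Is the compound you purify always the one you collected? When beetles excrete certain plant defence chemicals, one product carries an amino group. During purification it spontaneously becomes a hydroxy compound, so you find too little of the first and too much of the second. Any preparation that leaves reactive material time to change can hand you something different from what you started with.

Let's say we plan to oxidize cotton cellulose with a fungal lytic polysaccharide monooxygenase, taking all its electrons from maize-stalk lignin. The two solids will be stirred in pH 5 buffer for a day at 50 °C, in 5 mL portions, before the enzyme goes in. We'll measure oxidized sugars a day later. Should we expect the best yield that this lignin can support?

Notice that our materials also pass through a long stage in which nothing holds them in their original state. The stirring matches the purification, and the fresh solids match the amino compound. But we can name the beetle product's reaction, whereas here we don't know what changes.

You might bet on improvement, because small phenolics leaching from lignin seem to transport the electrons. With wheat-straw lignin, however, that warm day can leave you with less product, though everything stays in the tube. So I suspect a shortfall that would make maize lignin look worse than it is. It's only a suspicion, as our materials differ and results elsewhere are mixed.

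Start by adding fresh lignin, at 10 mg/mL, along with the cellulose and enzyme. Don't substitute soaked, washed lignin, which may give mere traces. Then test the stirred version against this in replicate, allowing each 24 hours with enzyme, and adopt it only if it does about as well or better.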